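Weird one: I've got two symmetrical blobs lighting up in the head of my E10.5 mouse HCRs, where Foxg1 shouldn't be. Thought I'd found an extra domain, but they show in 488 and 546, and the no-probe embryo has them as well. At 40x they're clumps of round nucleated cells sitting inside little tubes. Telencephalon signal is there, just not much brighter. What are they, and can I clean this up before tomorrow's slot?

They're almost certainly autofluorescent red blood cells in the paired head vessels. At E10.5 these are still nucleated, and your no-probe control rules out an extra Foxg1 domain.

For tomorrow, I'd fix this at the microscope. Collect a probe-free channel, ideally 488 or 546, and use it to identify or subtract the blood, setting the scaling from your no-probe embryo at identical settings. Narrow the Foxg1 detection window around the dye's emission peak. If both channels contain probes, try spectral unmixing with that embryo as the reference. Failing that, frame on the telencephalon and show the control alongside. Don't peroxide-bleach the stained embryos, as you risk losing the HCR signal.

Next time, put Foxg1 in 647, where background is much lower. Let the embryos bleed out in PBS after cutting the yolk sac and umbilical vessels, then fix and bleach before hybridisation. Try 3 to 5% hydrogen peroxide in methanol for one to two hours, testing a couple first to check the signal survives. If the telencephalon remains dim, increase the probe concentration two- to fourfold.

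If you have spare embryos that are hybridised but not yet amplified, put them in matching 647 hairpins tonight, allowing about two hours for washes before your slot.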